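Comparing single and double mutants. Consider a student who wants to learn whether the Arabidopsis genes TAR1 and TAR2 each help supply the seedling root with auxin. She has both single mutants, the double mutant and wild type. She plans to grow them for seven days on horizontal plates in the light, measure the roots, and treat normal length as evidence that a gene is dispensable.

Such plates can conceal a mild deficiency, for wei8-1 has nearly normal root length on them. Grown vertically on 1% agar with sucrose, for three days in darkness and then four in continuous light, it develops badly impaired gravitropism and degenerating meristems while wild type remains healthy. It is a sensible bet that these conditions will expose other weak mutants too, though fainter deficits can slip through. The student should use them, score root direction and meristem condition, and accept a negative only when wei8-1, sown alongside, clearly differs from wild type.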